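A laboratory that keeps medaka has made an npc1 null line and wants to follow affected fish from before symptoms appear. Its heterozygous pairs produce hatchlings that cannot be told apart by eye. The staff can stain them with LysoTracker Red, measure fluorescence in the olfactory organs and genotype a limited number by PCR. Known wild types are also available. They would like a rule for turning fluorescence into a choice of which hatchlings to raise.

Each reading arises from two processes: dye accumulates in acidic compartments during staining, and it escapes once the fish is in clean water. As a simple model, write the signal as F(t) = A × exp(−kt), where A is the starting load, k is the loss rate and t is the time since rinsing. Dividing the mutant signal (m) by the sibling signal (s) gives:

R(t) = (Am/As) × exp[(ks − km)t].

At t = 0, only loading contributes. In npc1-null zebrafish at 3 days post-fertilization, that ratio is barely above one, so prompt selection admits many of the more numerous siblings. Mutants lose dye more slowly, however, so R grows with time. After about two hours, their olfactory placodes remain bright against faded siblings. Waiting indefinitely would eventually lose both signals.

Even in zebrafish the support for that interval is slim, and medaka may behave differently. Use the zebrafish conditions to start a pilot.

1. Rinse the hatchlings and wild-type controls twice in rearing medium.
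2. Incubate them in 1 µM LysoTracker Red DND-99 for one hour in darkness.
3. Rinse three times and transfer them to dye-free medium. Keep them dark at their rearing temperature, which for zebrafish is 28.5°C.
4. Score individually housed fish at one, two and three hours under brief anesthesia. Zebrafish receive 0.16 mg/ml tricaine, but confirm the dose for medaka.
5. Call a fish positive if its olfactory signal persists after the controls fade. If the controls stay bright, renew the medium and extend the wait.
6. Genotype both positive and negative fish.

For each time, calculate purity as mutants picked divided by fish picked, and recovery as mutants picked divided by all mutants. Adopt an interval at which both are high, with about a quarter of the fish positive. If no interval achieves this, continue to rely on PCR.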